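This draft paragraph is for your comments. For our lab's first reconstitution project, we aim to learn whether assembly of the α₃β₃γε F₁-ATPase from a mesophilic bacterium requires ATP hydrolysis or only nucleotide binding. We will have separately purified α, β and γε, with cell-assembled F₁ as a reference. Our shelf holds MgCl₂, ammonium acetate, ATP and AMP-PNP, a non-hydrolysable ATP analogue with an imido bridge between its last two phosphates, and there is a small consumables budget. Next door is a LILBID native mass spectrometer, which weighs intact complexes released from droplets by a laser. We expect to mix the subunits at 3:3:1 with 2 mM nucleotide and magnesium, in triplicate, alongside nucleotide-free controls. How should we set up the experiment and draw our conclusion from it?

Let's start with what the shelf suggests, which is comparing ATP, AMP-PNP and no nucleotide. If AMP-PNP supports assembly, binding is probably enough. But if it fails, could we say hydrolysis is required?

Only if the analogue binds just as ATP does. Its bridge replaces an oxygen that accepts hydrogen bonds with an NH that can donate one, and it shifts the phosphates' geometry and acidity. I know from F₁'s structure that the nucleotide sites lie at the α–β interfaces, with both subunits contacting the phosphates. So we would be altering part of the very surface that has to join. AMP-PNP does bind finished F₁, but there the interfaces are already held together. Free subunits may be less forgiving, and a modest penalty repeated around the ring could prevent assembly, though labs report mixed results on whether it does. That risk would look exactly like a hydrolysis requirement, in all three replicates.

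Could the measurement fool us too? Magnesium and nucleotide counterions broaden peaks, and the laser can break complexes. But LILBID tolerates some salt, and your cell-assembled reference in the same mixture would expose either problem. What that reference cannot reveal is a failure to assemble, since it arrives already built. Leaving out magnesium is no escape, because that changes binding as well as catalysis.

It is better, then, to keep real ATP and disable the chemistry. Changing β's catalytic glutamate, which activates the attacking water, to glutamine generally preserves binding while nearly abolishing hydrolysis. One mutagenesis and purification should suit your budget.

I would make that mutant the deciding experiment. Mix wild-type or mutant β with α and γε as planned, in ammonium acetate with magnesium, with and without ATP, and look for the α₃β₃γε mass at settings that preserve the reference. Confirm by phosphate release that any assembled mutant is essentially inactive over the assembly period.

If it assembles comparably to wild type, and only with nucleotide, conclude that binding suffices, whatever AMP-PNP does. If it fails, hydrolysis is implicated but unproven, since the mutation could disturb the interface. I think binding will probably suffice.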